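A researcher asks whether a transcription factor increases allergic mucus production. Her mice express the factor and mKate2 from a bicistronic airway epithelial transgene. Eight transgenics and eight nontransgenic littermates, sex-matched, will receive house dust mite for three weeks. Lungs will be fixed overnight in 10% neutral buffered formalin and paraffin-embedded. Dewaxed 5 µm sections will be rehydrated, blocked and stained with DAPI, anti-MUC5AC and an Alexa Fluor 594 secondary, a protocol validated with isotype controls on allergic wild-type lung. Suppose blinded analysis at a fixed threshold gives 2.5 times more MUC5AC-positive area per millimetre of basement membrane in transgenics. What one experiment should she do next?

Start by asking what, besides mucin, could make the positive area differ between genotypes. Biased scoring and airway size are unlikely explanations, because the analysis was blinded, used one threshold and was normalised to basement membrane length. Nonspecific antibody binding and eosinophil autofluorescence are also unlikely, since the isotype controls were run on allergic lung, where both should have appeared.

Those controls, however, used wild-type tissue, which lacks mKate2. This reporter is excited near 588 nm and emits near 633 nm, while Alexa Fluor 594 peaks near 590 and 617 nm. Ordinary filters cannot separate them. The reporter is present only in transgenics, and it lies in the very epithelium being measured.

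The question is therefore whether it survives processing. Formalin, alcohols and hot wax often weaken fluorescent proteins severely, but they do not reliably extinguish them, and a protein fixed with its barrel intact can fluoresce after rehydration. This protocol lists no heat retrieval step that would further denature it. Even a weak remainder could lift marginal pixels above a fixed threshold and inflate the area. Cytoplasmic reporter should look different from apical mucin granules, but an area measurement ignores that distinction. The increase may well be real, yet this risk follows genotype exactly and should be resolved before any mechanistic work.

The existing blocks can settle it. An unstained section would show whether the reporter persists, but would not supply a corrected result. Switching to a green secondary would bring more lung autofluorescence. A chromogenic readout measures the same mucin with no contribution from fluorescence at all.

She should next stain adjacent sections from all sixteen mice for MUC5AC using peroxidase and DAB, and repeat the blinded area measurement in brightfield. A similar excess would support increased mucin accumulation in the challenged transgenics, whereas a shrunken or absent difference would implicate mKate2. This is very likely to distinguish the two readings, and it needs no new animals.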